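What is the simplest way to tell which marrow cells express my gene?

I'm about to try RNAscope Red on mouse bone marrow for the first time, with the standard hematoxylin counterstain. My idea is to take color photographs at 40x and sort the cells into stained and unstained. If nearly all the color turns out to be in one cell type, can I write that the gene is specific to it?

The assay leaves a red deposit where the probe finds its RNA, so strong expressers accumulate a lot and weak ones get a few small dots. Those dots can be present yet hard to see in a color photograph. Happily, the deposit is fluorescent too. Tgfb1 in decalcified paraffin marrow looks mostly limited to cells like megakaryocytes in brightfield, but the very same slide shows signal in most cells under fluorescence. You should check whether your gene does likewise.

Borrow a widefield scope with a TRITC or Cy3 cube. At each spot, take your color photo for morphology, then a fluorescence shot long enough to bring out the faint specks. No extra staining of that slide is involved.

Do include a matched dapB section in your run and shoot it with exactly the same settings. Your signal has to beat that background. Red cells and bone light up by themselves, so don't trust smears or things that also appear green. Run a positive-control probe too, so you know the RNA survived.

Leave "specific" out of your draft unless the other cells stay at background in fluorescence.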